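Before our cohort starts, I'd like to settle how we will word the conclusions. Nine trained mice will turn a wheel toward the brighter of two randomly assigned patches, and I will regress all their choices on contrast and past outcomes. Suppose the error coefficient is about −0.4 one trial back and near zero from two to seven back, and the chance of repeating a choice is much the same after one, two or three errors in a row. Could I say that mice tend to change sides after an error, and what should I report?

You could, and your regression on all trials would support it.

The case that needs more work looks different. Trained mice often give positive error weights that are about as large seven trials back as one, with repetition rising over consecutive errors. The likely explanation is disengaged periods in which they keep picking one side. Either sign is a reason to separate trials by engagement before interpreting the weights.

You are supposing neither. Your weight is negative at the first lag and gone by the second, and repetition does not build up. The misleading pattern is absent, so proceed as follows.

1. Build the predictors within sessions, so that no lag reaches into the previous day. Let win_k be +1 for a rewarded right choice k trials back, −1 for a rewarded left choice, and zero for an error. Let err_k be +1 or −1 for an unrewarded right or left choice, and zero for a success.

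2. For each mouse, fit logit P(right) = bias + contrast terms + Σ(a_k·win_k + b_k·err_k), with k running from one to seven.

3. Plot every mouse's b_k against lag. Add the group mean and its 95% confidence interval, treating the mouse as the unit of replication.

4. Plot the probability of repeating the last choice after one, two and three consecutive errors, giving the counts behind each point. Together with the lag plot, this lets readers see why pooling is appropriate.

5. Translate the first weight into odds. A value of −0.4 multiplies the odds of choosing the side that just failed by exp(−0.4), or about 0.67, relative to the prediction with that term set to zero.

With that pattern and a first-lag interval below zero, report the pooled weights and conclude that the mice tend to switch on the trial immediately after an error.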